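When does a powerful signal look useless, my dear student? Give a nitric oxide donor to an isolated snail neuron and its voltage shifts. Give it to the same kind of neuron within its ganglion and little happens, until you stop the surrounding tissue from making nitric oxide itself.

Or offer maltose to maltose-binding protein made in mammalian cells. It ought to snap shut, but it can be closed from the outset, probably on something picked up in the host. Weakening its grip lets it switch again. The snail experiment, and probably the protein one too, falls flat because another source gets there first.

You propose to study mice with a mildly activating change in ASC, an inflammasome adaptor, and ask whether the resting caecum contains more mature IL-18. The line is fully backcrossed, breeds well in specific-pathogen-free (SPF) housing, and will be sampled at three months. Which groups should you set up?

Think of the mutation as your added dose, and the gut flora as the earlier arrival. Commensals induce IL-18, probably enough to disguise mild NLRC4 overactivity in ileum and colon. I suspect that they could also lead you to call your allele silent.

You cannot borrow the trick of weakening the protein, since its activity is what you want to measure. Remove the source instead. Breed mutant and wild-type littermates germ-free, and keep a matching pair of SPF groups in case the allele needs bacteria. Flush and freeze whole caecum, then assay everything together. Germ-free wild types should have very little IL-18. Against that low background, look for a cleaved band that persists in mutants, and test whether the genotype difference exceeds the one in SPF mice.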